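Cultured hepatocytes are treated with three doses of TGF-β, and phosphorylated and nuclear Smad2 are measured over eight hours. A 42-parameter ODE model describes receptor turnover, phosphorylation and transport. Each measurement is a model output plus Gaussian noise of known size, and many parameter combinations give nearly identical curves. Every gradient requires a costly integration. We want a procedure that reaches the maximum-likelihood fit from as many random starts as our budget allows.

Confine each trust-region step to the plane containing the gradient and Newton direction. The motivation comes from how the data enter the objective.

Gaussian noise gives the negative log-likelihood ½Σrᵢ² plus a constant, where rᵢ are standardized residuals. With Jacobian J, the gradient is g = Jᵀr and the Hessian is JᵀJ + Σrᵢ∇²rᵢ. Gauss-Newton retains only B = JᵀJ. Along combinations that barely change the Smad2 curves, B is tiny and the omitted term can dominate. BFGS and SR1 also misjudge curvature, and SR1 can introduce unhelpful negative eigenvalues.

An exact subproblem solver can follow these errors in every direction. This is the likely, though unproven, reason it usually achieves fewer successful starts per gradient evaluation, however cheap its algebra. The plane limits that freedom while retaining steepest descent and the Newton step.

1. Choose plausible finite bounds, and let vᵢ be the distance to the bound in direction −gᵢ. Optimality requires vᵢgᵢ = 0.
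2. Linearize this condition and write the step as Dp, with D = diag(√v). This gives Hp = −ĝ, where ĝ = Dg and H = DBD + diag(|g|).
3. Since H may be singular, obtain p = −H⁺ĝ by SVD. If H is indefinite beyond roundoff, replace p with its lowest eigenvector.
4. Orthonormalize p and ĝ into Q, discarding one if they are parallel.
5. Substituting Qq into the quadratic leaves ĝᵀQq + ½qᵀQᵀHQq. Minimize this exactly for ‖q‖ ≤ Δ, the trust radius, and map back to DQq.
6. Should the step cross a bound, use the best-predicted of the truncated, constrained gradient and possibly repeatedly reflected steps. Discard predicted increases.
7. Evaluate the objective and accept an improvement. Shrink Δ when actual over predicted decrease is below 0.25, and allow growth above 0.75.

This argument guarantees no advantage, and practical results are mixed. Run both solvers from common starts, counting fits within two negative log-likelihood units of the combined best. Examine that count alone and per gradient evaluation, and prefer the exact solver where it clearly leads.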